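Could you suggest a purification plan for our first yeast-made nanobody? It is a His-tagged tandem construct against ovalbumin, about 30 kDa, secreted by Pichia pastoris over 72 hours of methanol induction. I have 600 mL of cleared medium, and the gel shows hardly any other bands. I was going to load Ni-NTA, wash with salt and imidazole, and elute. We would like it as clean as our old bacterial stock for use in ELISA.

Add one wash to your plan: 1% lauryldimethylamine N-oxide (LDAO), applied while the nanobody is on the column. Cultures like yours can produce a yellow pigment that grips the protein, probably through a mixture of hydrophobic, charge and hydrogen-bond contacts. Your proposed washes will leave it there, so an excellent gel can accompany a distinctly yellow tube. Order LDAO specifically, because Triton X-100 has no effect on this pigment and even zwitterionic Empigen offers only modest help.

Make buffer A from 20 mM Tris and 150 mM NaCl at pH 8.0. Gravity flow is fine, and these amounts assume a 2 mL bed.

1. Exchange the medium into PBS by dialysis and load it. Avoid loading redissolved ammonium sulfate pellets directly, as they may bind badly.
2. Wash with 40 mL (20 column volumes) of A plus 20 mM imidazole.
3. Remove the pigment with 40 mL (20 column volumes) of A plus 1% LDAO.
4. Follow with the full 60 mL (30 column volumes) of A to wash the detergent out.
5. Collect your protein in A plus 300 mM imidazole.

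Before using all 600 mL, scale this down and process two samples, leaving LDAO out of one. Bring the eluates to the same protein concentration and record complete spectra with elution buffer as the blank. Pigment appears as a wide band centered near 400 nm. You are aiming for no color and no detectable absorbance across 350–500 nm. Should the control meet that standard, skip LDAO.

I would expect yield and binding to hold up, but the evidence is confined to a few related nanobody fusions. Put the LDAO fraction on a gel to look for losses, and titrate both eluates against ovalbumin. If binding drops, test 0.1–0.5% LDAO and repeat the scan, since weaker washes may not clear the color. If your construct cannot tolerate LDAO, try hydrophobic interaction chromatography. Finally, the rinse is not guaranteed to remove every trace of detergent, so measure what remains if your ELISA is sensitive to it.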